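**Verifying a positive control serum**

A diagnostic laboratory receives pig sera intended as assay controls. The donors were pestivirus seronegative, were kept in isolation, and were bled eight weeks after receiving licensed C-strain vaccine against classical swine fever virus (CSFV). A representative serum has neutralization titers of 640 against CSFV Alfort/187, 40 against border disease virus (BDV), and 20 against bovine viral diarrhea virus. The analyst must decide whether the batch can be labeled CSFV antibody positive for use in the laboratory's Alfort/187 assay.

Whether one test strain is enough depends on what raised the antibodies. Trouble arises when the infecting virus is unknown and may match that strain poorly. Sheep infected with CSFV-related ovine pestivirus, for example, can neutralize genotype 2 CSFV strongly while reacting less with genotype 1 than with BDV. Typing such field sera requires genotype 2 strains from the outset, and ideally the ovine virus, to avoid a false BDV assignment.

These pigs, however, had a single known exposure. The C-strain belongs to genotype 1, as does Alfort/187, so the test strain suits both the antibodies and their intended use. Additional genotypes would not change the decision, and the ordinary reading applies.

The analyst confirms that the titrations were run together and reached their endpoints, then divides the highest species titer by the next highest. Here, 640 ÷ 40 = 16, comfortably above the conventional threshold of four. Provided the other sera agree, the batch is accepted as CSFV antibody positive, with the vaccine, test strain and titer recorded on its label.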